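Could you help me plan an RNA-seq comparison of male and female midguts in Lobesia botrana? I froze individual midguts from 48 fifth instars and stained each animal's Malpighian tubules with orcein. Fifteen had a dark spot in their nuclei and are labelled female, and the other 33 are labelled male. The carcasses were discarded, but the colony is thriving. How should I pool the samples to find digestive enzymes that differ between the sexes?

Those spots form from W chromosome copies in polyploid female nuclei. In Lobesia botrana they are clear in third instars but tiny or absent in large fifth-instar nuclei, even with perfect staining. Your male pools could therefore contain females, which would shrink the differences you want to find.

Keep the fifteen females and relabel the other 33 as undetermined. Dissect fresh fifth instars, identifying testes or ovaries as you remove each midgut. Collect both sexes together so that batch does not track sex, and build replicate pools from those gonad-sexed animals.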